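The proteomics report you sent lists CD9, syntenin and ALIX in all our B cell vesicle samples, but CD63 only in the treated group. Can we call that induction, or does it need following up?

It needs following up. For now, report CD63 as detected only in the treated group. Induction is plausible, but the likeliest alternative is that it sits just below the detection limit in controls. CD63 is heavily glycosylated, yields few useful tryptic peptides and is often scarce on B cell vesicles, so it drops out easily.

If these are mouse splenic B cells, the stimulus matters. Their vesicles can carry CD9 but little CD63 after a week in IL-4 alone, and may gain CD63 with LPS plus IL-4. That rise is not certain in wild-type cells, so it would still need confirming in yours.

I would work through it in this order:

1. Check the peptide-level results. Two or more unique peptides in every treated replicate, well above the detection floor, would be encouraging. One weak peptide in some replicates suggests sampling noise. Ask for the same peptide signals to be extracted from the control runs, and don't trust fold changes based on imputed values.
2. Compare CD9, syntenin, ALIX and total intensity between groups. If they all rise with treatment, more vesicle material may simply have lifted CD63 over the threshold. If they stay level, selective enrichment is more likely. This and the peptide check are the quickest tests and need no new samples.
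3. Review viability and contaminants. More calnexin, histones or mitochondrial proteins in treated samples would suggest that dying cells contributed CD63-bearing membranes. If you used serum, check that the peptides are not shared with bovine CD63.
4. Confirm by western blot on at least three independent preparations. Use nonreducing conditions and an antibody for your species, expect a smear around 30 to 60 kDa, and probe syntenin or ALIX alongside. Load equal particle numbers to assess enrichment, or material from equal cell numbers to assess output. If the blot is too faint, use bead-based flow cytometry or targeted mass spectrometry.
5. Measure CD63 in the cells by qPCR and by blot or permeabilized flow cytometry, since most of it is intracellular. A rise there supports induction, whereas a rise only in vesicles points to altered sorting or release.

If only the vesicle result holds up, describe it as a treatment-associated increase in vesicular CD63.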